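To separate directed migration from mere faster movement, immunologists give cells in a collagen droplet the same attractant concentration as the surrounding medium. This should abolish direction. However, cells may still creep outward, perhaps because the gel binds attractant and leaves a shallow gradient. Subtracting this control can understate the directed response.

Pharmacologists use PIR3.5, an inactive relative of the kinase inhibitor IPA-3, to estimate nonspecific toxicity. In some leukaemia lines it kills more cells than the inhibitor does, for reasons unknown. Counting those deaths as background would erase any specific killing.

Each comparator moves the readout in the same direction as the treatment, and so conceals its effect.

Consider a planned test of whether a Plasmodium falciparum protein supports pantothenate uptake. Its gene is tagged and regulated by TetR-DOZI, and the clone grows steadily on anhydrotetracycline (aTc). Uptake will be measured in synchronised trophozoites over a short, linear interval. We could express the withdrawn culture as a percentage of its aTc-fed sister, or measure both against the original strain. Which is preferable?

The sister culture, like the uniform droplet and the control compound, is an intervention assumed to do nothing. If it already takes up too little pantothenate, calling it 100% will understate the protein's contribution, possibly to zero. There is one practical difference: a toxic control compound can be dropped, whereas the aTc arm is still needed to isolate the effect of withdrawal.

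Choose the second design. Steady growth does not exclude impairment on aTc, probably because rescue can be incomplete, and equal arms may both be defective. Measure initial uptake per cell in clone and unmodified parent, each with and without aTc. Calculate B, clone over parent on aTc, and then W, withdrawn over supplemented clone. Provided that aTc leaves the parent unaffected, B × W is the fraction of normal activity remaining. Report all three with confidence intervals, since W near one cannot alone show that normal protein levels are unnecessary.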